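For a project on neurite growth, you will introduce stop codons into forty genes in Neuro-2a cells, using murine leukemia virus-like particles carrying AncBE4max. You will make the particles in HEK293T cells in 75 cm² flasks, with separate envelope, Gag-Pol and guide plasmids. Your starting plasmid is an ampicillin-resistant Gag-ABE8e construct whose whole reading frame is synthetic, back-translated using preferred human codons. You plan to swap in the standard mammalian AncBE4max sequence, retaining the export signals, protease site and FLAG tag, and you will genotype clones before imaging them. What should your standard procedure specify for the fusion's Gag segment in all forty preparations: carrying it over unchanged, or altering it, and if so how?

Your swap changes the cargo, while Gag keeps the same jobs of reaching the membrane and assembling with the helper Gag-Pol. Neither depends on which deaminase follows it. AncBE4max is somewhat larger than ABE8e and may package less efficiently, but you are retaining the export signals that keep the fusion available for assembly and the protease site that releases it. There is no obvious Gag change that would offset the extra size.

A subtler concern lies in the RNA. Native murine leukemia virus gag contains splice signals, and a donor that is harmless beside one cargo could pair with a cryptic acceptor in another, deleting part of the editor from the message. That would be a reason to consider silent changes in a native sequence. Your whole reading frame, however, was back-translated with human codons, so the viral nucleotide signals are unlikely to have survived. Recoding can create sites of its own, but nothing you describe points to one, and recoding again would merely exchange one sequence for another untested one.

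Losing native RNA features should cost you nothing, because these particles deliver protein and guide and do not need to package a viral genome. The synthetic Gag also encodes the same protein, so it should assemble normally with the helper regardless of that plasmid's codons.

Using one construct for forty genes does mean that a cloning error would affect them all, but ordinary verification of the new plasmid covers that. Differences in editing between genes will mostly reflect the guides and their sequence context, and your genotyping will keep unedited clones from being imaged as knockouts.

Specify that the existing codon-optimized Gag segment is carried over unchanged into the AncBE4max fusion for all forty preparations. I am fairly confident that it needs no alteration.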